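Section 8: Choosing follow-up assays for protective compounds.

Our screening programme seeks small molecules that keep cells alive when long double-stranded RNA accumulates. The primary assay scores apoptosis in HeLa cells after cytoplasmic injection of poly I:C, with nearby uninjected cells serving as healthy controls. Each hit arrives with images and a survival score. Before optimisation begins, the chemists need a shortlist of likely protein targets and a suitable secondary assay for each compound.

Death after cytoplasmic injection can depend on endosomal sensing, even when nearby cells are unresponsive. In HeLa, PKR arrests translation, short-lived cFLIP disappears, and otherwise tolerable TRIF signalling activates caspase 8. A hit could act on either arm, so a purely cytosolic shortlist could misdirect the chemists.

1. Establish the genetic requirements first. Inject wild-type cells and PKR, TRIF, PKR/TRIF and MAVS knockouts. Follow individual cells from 3 to 24 hours, because a late count hides partial rescue. Expect some protection without TRIF, complete protection in the double knockout, and continued killing without MAVS. Nuclear IRF-3 does not prove that IRF-3 causes death.

2. Test acidification. Pretreat for six hours with 20 µM chloroquine and, in separate dishes, 20 mM ammonium chloride. Stain G3BP1 and TIAR, since persisting stress granules indicate that PKR activation survived the treatment.

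3. Drive each arm separately. Add 5 µg/ml poly I:C to the medium, expecting nuclear IRF-3, no granules and little death. Give 10 nM coumermycin to PKR knockouts carrying gyrase B–PKR, expecting to lose about half. Include a kinase-dead control, and increase the dose to verify a plateau.

4. Combine the stimuli, because this is what exposes the endosomal contribution. Fractional survival below the product of the separate survivals suggests synergy, which should vanish without TRIF. Run each hit against both single stimuli and the combination.

5. Verify the connection. Blot both cFLIP isoforms and cleaved caspase 8. Cycloheximide or cFLIP knockdown should make external poly I:C lethal, while extra cFLIP should partly rescue the combination.

6. Delete TLR3 before listing it, because TRIF loss and nonspecific drugs implicate it only indirectly.

Until then, describe hits only as reducing apoptosis after cytoplasmic delivery. How injected RNA reaches endosomes is unknown, and other cell types need retesting. Handle short 5′-triphosphate dsRNA separately, as it causes partial death from about 16 hours through RIG-I, IRF-3 and interferon.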